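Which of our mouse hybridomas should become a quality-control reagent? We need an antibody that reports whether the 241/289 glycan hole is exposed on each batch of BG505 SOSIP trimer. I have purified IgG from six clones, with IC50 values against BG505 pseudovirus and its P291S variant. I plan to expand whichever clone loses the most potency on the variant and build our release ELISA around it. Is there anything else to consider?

That ranking could give you an ELISA for the wrong surface. P291S restores glycan 289, but it also blocks antibodies to neighboring C3/V4, so even total escape leaves the epitope open.

Titrate each clone against the parent, separate S241N, P291S and T465N knock-ins, and mutants at 339, 363, 392, 357–360 and 396. Include known hole and broadly neutralizing antibodies as controls. Compute 100 × parent IC50 / mutant IC50, counting under 50% as loss.

Choose a clone that loses activity on S241N but largely tolerates the C3/V4 changes. Then compare its negative-stain Fab footprint with references, since S241N can also block fusion-peptide antibodies. Competition alone cannot settle this.

Set aside clones impaired at 357–360 or 396 as C3-region binders. Among these, needing glycans 339/392 while tolerating S241N suggests C3/V4. T465N loss with the other two knock-ins tolerated suggests C3/465, although T465N is an unproven discriminator.

Nobody knows how often P291S misleads, and some mouse antibodies to this region barely need 339/392, so let the footprint confirm your choice.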